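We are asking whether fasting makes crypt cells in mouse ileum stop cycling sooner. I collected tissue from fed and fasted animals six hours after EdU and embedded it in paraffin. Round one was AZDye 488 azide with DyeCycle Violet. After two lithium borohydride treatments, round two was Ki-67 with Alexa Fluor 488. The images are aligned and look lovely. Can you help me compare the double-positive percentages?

EdU clicked with AZDye 488 remains bright in these sections even after two borohydride treatments, although similar dyes on antibodies disappear. Your second round thus shows EdU plus Ki-67, pushing both groups toward complete overlap and potentially hiding any fasting effect.

Take adjacent sections, dedicate green to EdU, and detect Ki-67 in a well-separated channel. If you only have the green antibody, image it first, bleach, check that it has vanished, and click last, as prior borohydride does not impair clicking. Compare the diets using only these new counts.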